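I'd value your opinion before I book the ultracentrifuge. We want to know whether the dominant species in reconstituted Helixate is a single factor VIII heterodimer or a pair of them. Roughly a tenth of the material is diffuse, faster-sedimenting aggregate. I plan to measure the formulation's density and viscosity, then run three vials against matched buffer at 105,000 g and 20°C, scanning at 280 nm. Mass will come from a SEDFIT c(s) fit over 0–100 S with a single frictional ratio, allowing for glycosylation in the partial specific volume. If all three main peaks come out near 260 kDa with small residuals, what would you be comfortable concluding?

Consider what a factor VIII molecule goes through in your run. It dissolves into its own stabilising formulation, with calcium to support the association of its heavy and light chains, waits an hour or two for temperature equilibration, and then sediments for a few hours at 20°C. It meets no column, buffer exchange or appreciable dilution, and the pressure in the cell is modest. A weak pair could come apart on dilution, but your molecule stays near its vial concentration, so it should still be in the state you care about when it is scanned.

As it sediments, the aggregates pull ahead, and its own boundary spreads by diffusion. The fit reads that spreading through one frictional ratio shared with the aggregates, which could bias the mass. However, at a given sedimentation coefficient, mass scales with the frictional ratio to the power 1.5. Making a 520 kDa pair look like 260 kDa would require a ratio about 37% too low, for example 1.2 instead of 1.9. A diffuse tenth of the signal has little leverage against the main boundary, so I would expect a mass error of very roughly 10%.

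Its neighbours also differ somewhat in B-domain length and glycosylation. That broadens the boundary, mimics faster diffusion and lowers the apparent mass. It limits your precision, but a twofold error landing on the expected heterodimer mass, with small residuals, is unlikely.

I would book the run. With that result, I would be comfortable concluding that the dominant species in reconstituted Helixate, at that concentration and 20°C, is a single heavy-chain/light-chain heterodimer. Report 260 kDa as an approximate mass, and note that a minor population of pairs could still lie within the faster material.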